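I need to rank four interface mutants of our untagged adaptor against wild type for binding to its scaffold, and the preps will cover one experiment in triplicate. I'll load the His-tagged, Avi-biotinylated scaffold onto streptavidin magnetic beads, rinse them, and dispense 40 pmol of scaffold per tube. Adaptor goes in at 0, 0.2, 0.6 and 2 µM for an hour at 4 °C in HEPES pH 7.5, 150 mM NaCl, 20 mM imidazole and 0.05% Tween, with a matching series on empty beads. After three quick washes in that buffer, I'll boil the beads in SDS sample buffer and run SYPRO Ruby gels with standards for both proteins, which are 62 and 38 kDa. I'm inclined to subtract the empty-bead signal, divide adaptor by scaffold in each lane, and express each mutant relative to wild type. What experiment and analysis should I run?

Dividing by scaffold only works if the scaffold in the lane represents what was available for binding. Biotin on streptavidin should hold through an hour in the cold and three washes, and imidazole has no bearing on that attachment, so I don't expect scaffold to leak off and compete in solution. Any that never attached leaves in the first rinse. Beads lost later take both proteins with them, which the ratio corrects.

Boiling could release adaptor more completely than biotinylated scaffold. That would inflate apparent occupancy, but by a similar factor in identically heated tubes, so it should cancel against wild type. Streptavidin will come off too, mostly as monomer near 13 kDa, well below either protein. Any surviving oligomer near my bands will show in the empty-bead lanes, and scaffold fragments will show in the zero-adaptor lanes.

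The adaptor could stick to the beads, especially if a mutation makes it less stable, but each protein's empty-bead series measures that. At 0.2 µM, 40 pmol of scaffold may take up much of the input, depending on volume, which would compress differences without reversing them. Some bound adaptor will also leave in the washes, probably more for the weaker mutants, so my signal reflects off-rate as well as affinity. That is acceptable for ranking variants at one interface, though it rules out quoting a Kd. I can't tell beforehand whether the weakest will clear background, but the tenfold concentration range gives them a fair chance.

I'll run the experiment as planned, in triplicate. I'll convert bands to moles using the standards, subtract the matching empty-bead signal, divide adaptor by scaffold, and express each mutant relative to wild type at the same concentration. The ranking will be of retained binding, drawn from concentrations where signal is above background and short of saturation, with ties wherever the replicates can't separate mutants.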